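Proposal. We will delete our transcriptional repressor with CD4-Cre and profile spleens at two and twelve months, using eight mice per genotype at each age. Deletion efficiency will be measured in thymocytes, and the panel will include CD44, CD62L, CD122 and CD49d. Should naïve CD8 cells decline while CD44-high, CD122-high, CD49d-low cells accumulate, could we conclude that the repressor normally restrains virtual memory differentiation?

Review. The proposal measures genotype at the start of a long competition and assigns it to the winners. Yet even a tiny unmodified minority can take over a renewing population if the modified majority survives or divides badly. Initial purity says little about composition months later.

Here the minority is the fraction of a percent of thymocytes that Cre misses. Naïve cell loss would give them space, and expansion into that space makes T cells CD44-high. They may also carry virtual memory markers, so the panel cannot identify them. The authors could end up crediting gene loss with producing cells that still have the gene, while underestimating how many mutants have disappeared.

I would treat escape as the first explanation to exclude. At both ages, please sort naïve, CD62L−CD44+ and CD62L+CD44+ cells, CD4 as well as CD8, and test each by genomic PCR for floxed and deleted alleles. Include subsets of normal frequency, since replacement can be hidden even in young animals. Where both bands appear, quantify the retained allele by qPCR and correct the mutant counts. Full deletion would leave altered differentiation or homeostatic expansion of mutants open. If the accumulating cells retain the gene, the finding is mutant loss with compensatory outgrowth, and the differentiation claim should be dropped.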